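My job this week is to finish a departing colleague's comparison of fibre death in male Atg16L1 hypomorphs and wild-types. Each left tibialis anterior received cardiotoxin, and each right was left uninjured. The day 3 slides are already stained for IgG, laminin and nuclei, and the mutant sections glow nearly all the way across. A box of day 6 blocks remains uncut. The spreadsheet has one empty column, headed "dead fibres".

That glow arises when serum IgG crosses a permeable sarcolemma, which need not be fatal. One column would lump possible survivors with the dead, so I need two.

Scoring blind, I will enter positive fibres as leaky if they match the uninjured leg in size and shape, retain peripheral nuclei and have no infiltrate nearby. Ragged, infiltrated positives go under necrotic.

Survival rests on sparse evidence, so I will cut those blocks too. If that territory holds full-sized, unstained fibres with peripheral nuclei, I will infer recovery. Small, centrally nucleated fibres with embryonic myosin would mean replacement.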